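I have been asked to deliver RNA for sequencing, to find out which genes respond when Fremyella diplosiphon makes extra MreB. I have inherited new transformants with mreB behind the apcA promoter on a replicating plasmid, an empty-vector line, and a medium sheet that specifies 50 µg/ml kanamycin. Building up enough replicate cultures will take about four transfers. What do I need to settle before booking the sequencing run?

First I must find a kanamycin dose that the MreB line survives through all those transfers. It could be around a tenth of what the sheet says, probably because heavy selection enriches cells with more plasmid and a lethal protein load. RNA from dying cultures would give me a list of stress genes that I could mistake for specific responses.

I will start stocks near 3 µg/ml and try 50, 25, 12.5, 6.3, 3.1 and 1.6, with plasmid-free cells alongside. At each of several passages I will centrifuge a little culture and treat pink or blue liquid as lysis. One good flask settles nothing, as cells can grow briefly at roughly four times their lasting limit. These ratios are borrowed from BolA, so MreB may differ.

I want repeated growth, no leaked pigment and a retained plasmid. If that dose also spares plasmid-free cells, I will harvest at the earliest practical passage and check the plasmid throughout. Both lines will get the same dose, and I will book sequencing once an immunoblot shows extra MreB.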